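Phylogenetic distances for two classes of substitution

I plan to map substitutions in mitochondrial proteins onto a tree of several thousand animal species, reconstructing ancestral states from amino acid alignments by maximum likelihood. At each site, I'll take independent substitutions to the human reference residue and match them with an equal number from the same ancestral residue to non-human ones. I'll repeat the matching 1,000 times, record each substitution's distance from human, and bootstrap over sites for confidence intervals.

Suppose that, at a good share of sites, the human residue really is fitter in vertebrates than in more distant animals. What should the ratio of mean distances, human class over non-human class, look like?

I'm borrowing reconstruction methods that work best on well-aligned proteins with reasonably stable composition and manageable amounts of repeated substitution. Animal mitochondrial proteins mostly align well, but they evolve quickly, and their base composition and genetic code vary between lineages.

Could codons near humans simply mutate more easily into the human residue? Matching the ancestral amino acid doesn't match its codon, so this is possible. However, code changes involve only a few codons, and synonymous differences mostly affect third positions, while most replacements depend on the first two. Compositional bias would favour the human residue at some sites and its alternatives at others. To erase a real fitness difference at many sites, it would have to oppose that difference consistently, which seems unlikely.

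Saturation could obscure deep events, but thousands of species break up long branches, and both classes share the same sites and ancestral residues. Counting only independent origins also excludes the substitution humans themselves inherited, which would otherwise look artificially close.

I therefore expect a ratio below one. The human residue will fix relatively more often in vertebrates, placing those substitutions nearer humans than their matched alternatives. Sites with unchanged preferences will dilute the effect, so the reduction may be modest, but its bootstrap interval should probably exclude one.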